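To time the fast gate of the CLC-0 chloride channel, physiologists need its slow gate to stay open. The Y512A mutant is meant to arrange that. Its slow gate nevertheless keeps closing, and the briefer closures pass for fast ones, dragging down the calculated opening rate.

Geneticists likewise rely on repression to keep a hyperactive transposase, an enzyme that relocates DNA, idle until needed. Their bacteria can still dwindle away, probably because a trickle of enzyme does cumulative damage. In each case, a suppressed process contributes to a result that assumes it has stopped.

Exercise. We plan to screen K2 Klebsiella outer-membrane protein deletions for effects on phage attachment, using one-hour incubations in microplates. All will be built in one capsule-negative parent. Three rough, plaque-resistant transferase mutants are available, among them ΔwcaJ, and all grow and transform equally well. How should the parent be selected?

Solution. One process is being silenced so that another can be measured, and whatever escapes silencing will be assigned to the second. Capsule binding corresponds to the slow gate and protein binding to the fast one, while the hour lets small effects accumulate, as repeated growth does with the transposase. We could build a whole library to explain attachment that involves no protein.

A rough mutant, ΔwcaJ not excepted, can retain large polysaccharide and bind most phage within an hour, while others bind scarcely any. The polymer is probably responsible, but results differ among laboratories, so test all three beside wild type. Measure adsorption at 10 and 60 minutes, stopping wild type before progeny emerge, and run polysaccharide from about 10⁹ CFU on 12% SDS-PAGE with alcian blue. Select a parent with no detectable large polymer, and proceed with the screen only if it still binds phage.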